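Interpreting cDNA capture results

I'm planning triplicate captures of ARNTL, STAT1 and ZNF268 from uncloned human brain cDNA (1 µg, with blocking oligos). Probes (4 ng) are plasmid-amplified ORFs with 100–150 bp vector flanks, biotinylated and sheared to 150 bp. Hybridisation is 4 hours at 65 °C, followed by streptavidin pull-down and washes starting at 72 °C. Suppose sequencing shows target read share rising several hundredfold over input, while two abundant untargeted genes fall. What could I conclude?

A rise in the targets' share of reads, measured against the same input, is the direct readout of enrichment. The fall in two abundant untargeted genes fits with this, because transcripts that are not selected should make up less of the recovered pool. It also argues against the beads simply retaining cDNA indiscriminately.

The vector flanks will become biotinylated fragments too, so could they pull down unrelated cDNAs? They would need a substantial complementary sequence in the sample. That could happen with a library cloned into a related plasmid, but your cDNA is uncloned and has no vector backbone. Short chance matches are unlikely to survive hybridisation at 65 °C and washing at 72 °C. The flanks therefore just use up a modest part of the probe mass, and they could not account for a selective rise in reads mapping to your three genes.

The size of the rise describes the composition of the sequenced pool. For example, targets that began at 0.01% of reads would reach 5% after 500-fold enrichment, so plenty of background can remain in a successful capture. Report the fold enrichment and final read share for each gene in each replicate.

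If the triplicates agree, you can conclude that the capture works, selectively and reproducibly enriching your ARNTL, STAT1 and ZNF268 targets several hundredfold from brain cDNA.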